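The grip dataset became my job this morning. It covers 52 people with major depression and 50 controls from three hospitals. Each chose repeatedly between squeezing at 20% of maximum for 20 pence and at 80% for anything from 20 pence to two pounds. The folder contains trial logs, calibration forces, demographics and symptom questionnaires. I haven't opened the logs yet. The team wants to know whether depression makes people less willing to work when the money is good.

What could a group average hide here? Someone who squeezes hard every time, even for the same 20 pence, contributes a flat line at 100%. People like that can be about three times as common among patients. Not every lab sees this, so I need our own numbers.

My instinct is to let random intercepts handle them, but those assume a normal spread, and a pile of people at the ceiling doesn't fit one well. The mean is p + (1 − p)f, where p is the always-hard share and f is everyone else's rate. Suppose p were 0.3 in patients and 0.1 in controls. Top-reward rates of 0.6 and 0.7 among the rest would become 0.72 and 0.73. The very deficit I'm looking for would nearly vanish, and at 20 pence the patients would look like the harder workers.

I'll write down the plan now, with the full sample as primary.

First I'll draw everyone's hard-choice proportions across rewards, giving always-hard and always-easy people different flags. Next I'll count each kind by group and run Fisher's exact test.

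Then comes the part that matters most, which is fitting the same mixed logistic regression with and without the flagged people. It needs group, reward, group by reward, age, sex and hospital, plus participant intercepts and slopes. Both fits go in the report, with group contrasts and confidence intervals at each amount and for top minus bottom.

Afterward I'll see whether flagged people differ in symptoms or calibration force, adjusting for diagnosis. I'll also check symptom associations, especially anhedonia with high-reward choices, in both samples.

I must remember that I'm excluding on the outcome, which itself lowers the mean of whichever group loses more always-hard people. If the fits diverge, I'll report the rate of inflexibility and the flexible participants' behavior separately. I won't call the flagged people highly motivated, since they might just be following a simple rule.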